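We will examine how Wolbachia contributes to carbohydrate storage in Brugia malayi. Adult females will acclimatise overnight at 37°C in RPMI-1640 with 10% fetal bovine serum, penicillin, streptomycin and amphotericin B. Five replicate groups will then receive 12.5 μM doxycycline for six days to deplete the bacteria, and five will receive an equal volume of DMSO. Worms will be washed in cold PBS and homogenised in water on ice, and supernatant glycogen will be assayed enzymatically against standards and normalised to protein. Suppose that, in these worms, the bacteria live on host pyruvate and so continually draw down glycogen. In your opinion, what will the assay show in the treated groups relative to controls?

An enzymatic glycogen assay hydrolyses the polymer to glucose and measures the glucose released, so, with free glucose subtracted, it reports the balance between storage and consumption. Doxycycline blocks bacterial translation, and six days should curb Wolbachia's demand for pyruvate even if clearance is incomplete. Less glycogen would then be broken down to supply it, while the worms continue taking up glucose from the medium.

Doxycycline can also inhibit mitochondrial translation, so could it shift glycogen by acting on the worm itself? At 12.5 μM, roughly 6 μg/ml, some inhibition is possible. However, adult Brugia obtain much of their energy by fermenting glucose to lactate, which limits the effect of a partial loss of respiration. Any compensating glycolysis would also tend to consume glycogen, trimming the increase. Erasing it would require an extra demand as large as the bacterial one just removed, which seems unlikely here.

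I expect the doxycycline groups to contain more glycogen per milligram of protein than the DMSO controls, because carbohydrate that fed the bacteria now stays in storage.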